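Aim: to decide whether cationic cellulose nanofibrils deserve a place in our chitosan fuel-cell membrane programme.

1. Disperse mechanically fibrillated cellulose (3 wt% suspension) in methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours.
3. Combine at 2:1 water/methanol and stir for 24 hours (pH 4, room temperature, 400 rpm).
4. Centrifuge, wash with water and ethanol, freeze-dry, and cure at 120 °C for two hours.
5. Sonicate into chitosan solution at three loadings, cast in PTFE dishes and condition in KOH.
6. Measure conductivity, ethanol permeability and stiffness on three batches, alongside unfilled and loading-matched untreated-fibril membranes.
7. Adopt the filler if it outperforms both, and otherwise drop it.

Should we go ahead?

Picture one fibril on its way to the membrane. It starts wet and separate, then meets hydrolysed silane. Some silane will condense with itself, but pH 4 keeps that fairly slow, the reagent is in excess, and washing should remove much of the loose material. But is any of it more than loosely held by then? The acidity that slows self-condensation also delays the formation of an insoluble coating, and bonds to cellulose form mainly on drying and heating. Our fibril therefore probably reaches the centrifuge with silane that is merely adsorbed. We then wash it with water and ethanol, a good solvent for this reagent, before it ever sees the oven. Little may remain to cure, whatever the excess, and step 7 could reject a cationic filler that we never made.

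I would change the silanization first, running both the hydrolysis and the 24-hour reaction near pH 8 so that condensation precedes washing, at the cost of some aggregates. We then cast membranes only once the ethanol-washed fibrils show a positive zeta potential against untreated ones.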